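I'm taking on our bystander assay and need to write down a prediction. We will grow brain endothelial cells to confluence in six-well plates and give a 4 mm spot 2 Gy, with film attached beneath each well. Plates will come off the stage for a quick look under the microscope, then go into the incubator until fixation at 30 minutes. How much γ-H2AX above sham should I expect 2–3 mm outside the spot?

I might mistake directly hit cells for bystanders, except that the film will mark the border in every well.

What gives me pause is all the lifting and sliding between stimulus and readout. My instinct says that mixing delivers a signal further. Yet when the receiving cells are also the next senders, reach probably depends on their output staying close by, and rocking would lose it to the overlying liquid.

My outer cells seem to depend on just such a succession of ATP and calcium signals. An excess of roughly 4–12% is a loose guide for bystanders near their three-hour peak, so I expect less at 30 minutes even in still plates, and movement can lower distant damage further. I should predict a depressed score, which I could easily blame on the antibody or on unresponsive cells. With so little evidence, I can't predict how depressed.

It is better to remove the movement than to guess at the underestimate. I'll inspect the cells before irradiation, then keep the plate warm on the stage, with its medium unchanged, until fixation. That means one exposure position per plate, since repositioning shakes every well. If we must retain the old routine, I'll run it beside stationary plates, each with shams and fixed at 30 minutes, and record the difference in excess over 2–3 mm.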